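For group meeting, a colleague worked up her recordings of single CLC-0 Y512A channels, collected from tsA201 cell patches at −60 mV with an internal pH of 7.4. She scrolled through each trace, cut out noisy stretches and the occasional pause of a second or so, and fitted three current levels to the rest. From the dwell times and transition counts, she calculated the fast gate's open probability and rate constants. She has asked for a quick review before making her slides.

A CLC-0 trace falls to zero whenever both fast gates close or the shared slow gate does. In Y512A, slow closures remain frequent under these conditions, and those under 200 ms blend in with fast ones. Her trimming left them in, lowering the open probability and opening rate. She should fit the initial straight segment of the semilogarithmic cumulative zero-current dwell plot, discard every zero-current event exceeding five time constants (about 50 ms), including its duration, entry and exit, and recalculate. C212S would give her much cleaner records next time.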